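Dear colleague,

Where does an error go when a model is forbidden to admit it?

In animal tracking, it can become behaviour. A model that assumes Gaussian noise regards one stray frame as overwhelming evidence that the animal has switched activity. Long bouts of roaming are then reported as many brief ones.

In brain imaging, it can become individuality. Dividing scans into too few networks yields connections that vary more between people, probably because unrelated signals get merged. Both times, a rigid choice produces variation that looks real. Now to your plan.

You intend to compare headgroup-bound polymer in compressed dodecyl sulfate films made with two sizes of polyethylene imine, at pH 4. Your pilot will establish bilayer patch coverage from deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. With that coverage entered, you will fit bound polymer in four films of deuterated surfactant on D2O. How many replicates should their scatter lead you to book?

Your rigid choice is the borrowed coverage, and bound polymer is what must give. If those films have fewer patches, it will probably come out low. Its scatter could swell, or shrink against a fitting limit, so I wouldn't calculate replicates from it yet.

Two agreeing contrasts don't predict a third in these films. Coverage around 40% can become undetectable with deuterated surfactant on D2O, and nobody has established why. Simulate that contrast first with neither bilayer nor underlying polymer, keeping the polymer bound to the monolayer. For each polymer size, share the monolayer across contrasts and let the underlying surfactant and polymer fractions vary, including to zero. Keep that freedom if it clearly improves the fit, and only then use the scatter among repeat films to size your booking.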